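Most walking honey bees enter a blue-lit arm first, even when an ultraviolet alternative has been adjusted to get equal total time. Those that choose ultraviolet probably linger longer, and the total conceals both tendencies.

In a different field, people can feel that a rubber hand brushed beside their own belongs to them, and feel touch on both. A wrong-sided hand lowers ownership while touch seems to stay high, so the mean rating moves little. Each measure blends components that needed reading apart.

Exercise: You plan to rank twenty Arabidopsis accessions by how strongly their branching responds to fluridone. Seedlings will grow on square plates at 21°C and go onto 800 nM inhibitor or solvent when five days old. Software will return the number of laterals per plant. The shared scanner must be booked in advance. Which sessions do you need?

Solution: First ask what the number contains. It joins root present at transfer to root added later, and unlike responses lose size when joined. The two zones resemble the two hand ratings, except that both change, in opposition, as the bees' entering and staying seem to. An accession responding strongly in both could therefore rank last, whichever day you scan.

Fluridone is known to induce extra laterals on the original root, apparently through transient auxin excess, while reducing them on the extension. Neither the total nor the extension alone reliably reveals the induction.

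Book a session at transfer, when you will mark every tip, and one daily thereafter. Make day three or four the main comparison, since day six mixes the early response with later carotenoid deficiency. Have the software report counts and lengths for each zone, and rank the accessions twice, once per zone, against their own solvent controls.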